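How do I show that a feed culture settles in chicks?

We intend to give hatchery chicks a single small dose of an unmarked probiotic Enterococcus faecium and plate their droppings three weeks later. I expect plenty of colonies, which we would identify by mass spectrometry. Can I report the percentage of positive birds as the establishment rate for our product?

Best answer: That percentage tells you how many birds carry the species, which chicks can acquire without your product. Even a matching multilocus sequence type can mislead. Purchased mice given a little Staphylococcus aureus nasally can yield a different strain of the same type and no detectable inoculum, likely because a resident keeps it out. That is a mouse finding, but it is good reason to check your birds.

Culture each delivery before dosing, saving the isolates and some of the product. Raise undosed birds from the same delivery in a separate pen, since the first screen can miss carriers.

At three weeks, take 14 random E. faecium colonies per bird. That gives you about a 95% chance of catching a strain making up a fifth of them, though rarer ones may be missed. Compare them with verified product stock by whole-genome sequencing or a validated strain-specific marker, and test the saved and control isolates too.

Report the percentage of birds yielding your particular strain, crediting the dose only if arrival samples and undosed birds lack it.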